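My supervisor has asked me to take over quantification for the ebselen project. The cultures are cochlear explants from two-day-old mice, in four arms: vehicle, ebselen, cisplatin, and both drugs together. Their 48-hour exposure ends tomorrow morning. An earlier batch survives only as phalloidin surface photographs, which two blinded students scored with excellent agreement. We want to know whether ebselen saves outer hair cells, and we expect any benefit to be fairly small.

The decision that matters is tomorrow's stain. Cisplatin can decapitate hair cells, so some phalloidin-positive bundles will have no cell below them. Both students would have counted those, and their agreement cannot reassure me. The error is probably only a few percentage points, but so is the benefit we are looking for. I need evidence of a body for every survivor.

1. I will label all four arms with phalloidin and a myosin VIIa antibody. A visible cuticular plate won't substitute for the antibody, because the plate can remain too.

2. I will measure each explant and mark two 220 μm windows, one 20% from the base and one 20% from the apex. Each location gets its own analysis.

3. I will acquire confocal stacks from the bundle tips to below the cell bodies, then page through them under coded names. A projection could put an orphaned bundle on top of the cell next door.

4. I will tally bundles connected to bodies, bundles lacking bodies, and bodies lacking bundles. Only connected ones qualify as intact. The third class gets reported by itself, since those cells could be injured but alive.

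5. I will calculate intact survival as 100 × the arm's mean intact count / the vehicle mean intact count, then compare cisplatin with and without ebselen.

6. I will work out d, the share of all bundles that lack a body, for every arm. Multiplying bundle-based survival by (1 − d for that arm) / (1 − d for vehicle) should return my intact figure and show how far the surface count was off.

I can't repair the earlier batch. Borrowing a correction would assume that decapitation is constant across preparations, and the evidence is too thin for that. Those results will be labeled as bundles remaining, in percent of vehicle, with a sentence explaining that they may modestly overstate survival in the cisplatin arms.

I'll check our antibody stock this afternoon.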